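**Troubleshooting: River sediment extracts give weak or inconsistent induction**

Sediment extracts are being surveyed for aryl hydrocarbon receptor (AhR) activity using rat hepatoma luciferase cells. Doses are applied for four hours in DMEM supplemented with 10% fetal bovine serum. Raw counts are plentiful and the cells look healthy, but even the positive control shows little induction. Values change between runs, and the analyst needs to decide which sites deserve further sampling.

**Likely cause:** The solvent controls may already be induced. DMEM alone can produce a few hundred times the AhR signal obtained in PBS, and keeping bottles dark does not eliminate this. The serum supplement cancels a variable share, from roughly a third to almost everything. Dividing by this large, shifting baseline flattens responses.

**Check:** On several days, incubate solvent-only wells in complete medium, PBS and 100% adult human serum, with or without the AhR blocker CH-223191 (10 µM). A high, blockable signal in medium implicates the medium. This check matters because supporting evidence is sparse and may not transfer to rat cells.

**Fix:** Take the medium out of the exposure step. Draw it off, rinse carefully, and apply non-toxic extract doses in prewarmed calcium- and magnesium-free PBS, with equal solvent in all wells. Leave triplicates for four hours at 37°C and verify attachment and viability. Report extract signal divided by mean solvent signal in PBS.

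**Before prioritizing sites:** Rerun the leading extracts in 100% adult human serum against serum controls. Their order can flip, so label every ranking with its fluid.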